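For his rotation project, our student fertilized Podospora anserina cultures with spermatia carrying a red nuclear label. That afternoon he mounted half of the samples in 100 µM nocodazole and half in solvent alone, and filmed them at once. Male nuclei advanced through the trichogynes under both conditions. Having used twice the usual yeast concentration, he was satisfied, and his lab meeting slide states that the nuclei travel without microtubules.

Podospora microtubule bundles can outlast a brief exposure to 175 µM nocodazole, and stripping them immediately takes roughly 350 µM. His nuclei may therefore still have had tracks, and the slide should wait.

He should make a 33 mM DMSO stock and mount tubulin-GFP females at doses roughly doubling from 30 to 350 µM, matching solvent in controls. He should then repeat the cross at the lowest dose that clears trichogyne bundles before filming starts. Not every lab finds the same sensitivity, which is another reason to look at the tubulin directly.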